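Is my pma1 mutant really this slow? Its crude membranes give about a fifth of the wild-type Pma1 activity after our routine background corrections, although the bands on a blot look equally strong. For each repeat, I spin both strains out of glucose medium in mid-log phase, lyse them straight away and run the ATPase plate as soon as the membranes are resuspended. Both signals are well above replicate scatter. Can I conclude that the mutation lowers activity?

Yes, you can. A strong band with weak activity can reflect handling when cells have gone without glucose or membranes have spent time in a freezer. Your cells go directly from glucose to lysis, and your membranes go directly into the assay, so neither explanation applies.

Divide each corrected rate by its relative Pma1 band intensity, using exposures within the blot's linear range. Then report the ratio of mutant to wild type, with its uncertainty across independent preparations. State the pH and ATP concentration, since the size of the defect may depend on both.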